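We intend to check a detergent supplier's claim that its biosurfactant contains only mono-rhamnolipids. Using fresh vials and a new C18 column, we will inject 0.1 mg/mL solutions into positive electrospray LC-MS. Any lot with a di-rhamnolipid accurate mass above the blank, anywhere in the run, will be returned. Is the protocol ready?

Contamination from earlier samples is the usual fear, but new supplies and a blank cover that.

The weakness is that your test energises the material it judges. Active conditions can build new species which then pass the identification criteria. In some RNA libraries, primer-derived byproducts masquerade as real tags, possibly because the copying enzyme switches templates. Your ion source could similarly turn acceptable product into apparent impurity, which no blank would reveal, and you would return good lots.

Electrospray seems able to put rhamnose onto mono-rhamnolipids as well as take it off di-rhamnolipids, so change the rejection rule first. Require a separate peak at the di-rhamnolipid standard's retention time, normally ahead of its mono-rhamnolipid. Record a weak heavier ion that coelutes exactly with the mono-rhamnolipid as a suspected artifact, never automatically as its parent. Include pure mono-rhamnolipid at 0.1 mg/mL to see whether your source makes it.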